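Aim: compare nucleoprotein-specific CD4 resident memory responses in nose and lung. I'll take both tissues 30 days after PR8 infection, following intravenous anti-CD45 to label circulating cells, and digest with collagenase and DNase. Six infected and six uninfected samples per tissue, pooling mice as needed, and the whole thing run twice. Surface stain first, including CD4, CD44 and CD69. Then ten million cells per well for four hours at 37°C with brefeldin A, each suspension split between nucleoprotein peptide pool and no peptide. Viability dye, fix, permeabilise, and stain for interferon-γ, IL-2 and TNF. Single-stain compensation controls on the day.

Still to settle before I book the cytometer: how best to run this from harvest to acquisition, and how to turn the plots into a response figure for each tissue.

The readout depends on cytokine being caused by peptide. Lingering inflammation could drive interferon-γ independently, but it would act in both halves of each suspension. To mislead, that background would have to approach the peptide response, which is unlikely at day 30, well after viral clearance. The no-peptide well measures it directly, while uninfected samples check for nonspecific effects of the pool.

Staining first is useful because stimulation itself induces CD69. The cost is that antibodies remain bound during culture, when anti-CD4 can dampen activation and some tandem dyes deteriorate. With saturating peptide and only four hours, these effects should be modest and shared between tissues. Stable fluorochromes, azide-free buffer and a weakly blocking clone such as RM4-4 limit them further.

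The plan can run as written. Inject anti-CD45 about three minutes before euthanasia, collect nasal mucosa consistently with or without NALT, and take lungs from the same mice. Digest under matched conditions, filter, count, surface stain and wash. Use wells with enough medium for ten million cells, adding roughly 1–2 µg/mL of each peptide or matched vehicle with brefeldin A, plus a separate PMA/ionomycin control. Follow with viability dye, fixation and intracellular staining. Give compensation controls the same incubation and fixation, and acquire as much of each sample as possible, especially nose.

Gate live singlet lymphocytes that are intravenous-label-negative, CD4-positive, CD44-high and CD69-positive. For each sample, subtract the no-peptide percentage of cytokine-positive cells from the peptide percentage using identical gates: for example, 4.0% minus 0.3% gives 3.7%. Report interferon-γ as the main figure, with IL-2, TNF and combinations alongside. Add responding cells per mouse, corrected for pooling and the fraction assayed, and compare nose with lung as paired pools.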